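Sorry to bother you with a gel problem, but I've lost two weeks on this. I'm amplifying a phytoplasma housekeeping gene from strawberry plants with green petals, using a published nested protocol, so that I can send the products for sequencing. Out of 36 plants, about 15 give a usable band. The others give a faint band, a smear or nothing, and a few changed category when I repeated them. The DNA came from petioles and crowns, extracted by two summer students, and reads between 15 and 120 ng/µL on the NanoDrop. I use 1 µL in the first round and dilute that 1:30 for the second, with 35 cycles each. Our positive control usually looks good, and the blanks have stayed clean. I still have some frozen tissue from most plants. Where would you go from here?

My best bet is inhibitors, since strawberry, especially crown, is rich in polyphenols and polysaccharides. Low phytoplasma titre comes next, and NanoDrop readings won't reveal that because they mostly reflect plant DNA.

1. Run six poor extracts and two good ones neat, at 1:10 and at 1:50, with 0.4 µg/µL BSA in the first round. Also spike a little positive control into each neat extract, alongside the same amount in water.
2. If dilution helps or the spike fails, it's inhibition. Run the rest at the best dilution, and re-extract stubborn ones using CTAB with 2% PVP, followed by a column cleanup. Check whether failures follow one student or tissue.
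3. If the spike works but the sample doesn't, suspect too little target. Use 2 to 3 µL in triplicate, or re-extract from midribs, petioles or, ideally, symptomatic flower stalks.
4. For smears, try diluting the first round 1:100 to 1:500 and using 25 to 30 second-round cycles, since overloading is a common cause.

If some still fail, test them by phytoplasma qPCR or 16S nested PCR. Strong positives there would suggest a primer mismatch and justify another primer set.

Send your 15 good products now, as their sequences will confirm the target and show whether the primers suit that strain.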